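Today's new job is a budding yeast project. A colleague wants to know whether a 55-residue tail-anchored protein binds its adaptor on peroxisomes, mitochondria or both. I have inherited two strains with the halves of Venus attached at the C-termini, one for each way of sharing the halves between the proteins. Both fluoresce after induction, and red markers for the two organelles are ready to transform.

Split fluorescent proteins report where the tagged molecules end up, and a tag larger than its host can change that destination without extinguishing the signal. My two strains might therefore give different answers. Each gets both markers, regardless of which puts less mass on the anchor. I also need N-terminal versions, because the present tags adjoin the targeting tail, and a range of induction levels starting low. I cannot predict which variable will matter in yeast, so I will record each configuration separately and check disagreements against untagged protein.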